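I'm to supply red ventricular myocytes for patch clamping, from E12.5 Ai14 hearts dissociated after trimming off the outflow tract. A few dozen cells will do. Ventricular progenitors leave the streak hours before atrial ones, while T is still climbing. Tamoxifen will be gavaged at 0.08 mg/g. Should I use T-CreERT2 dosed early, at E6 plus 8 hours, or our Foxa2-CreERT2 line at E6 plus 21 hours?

The first option asks one pulse to distinguish two successive groups of cells that aren't equally equipped to respond. When a pulse outlasts the gap between groups, both are exposed, and the more responsive one can take most of the label even as the signal fades.

My pulse stays active for at least 24 hours, and my gap is a few. Atrial progenitors would meet less tamoxifen but carry more CreERT2, which is probably why that early dose labels atria about three times as completely as ventricles. I'd be patching plenty of atrial cells and filing them as ventricular.

So driver strength matters alongside timing, and I can't count on clearance to exclude the atria. Moving to E5, before T comes on, gives sparse label with no assurance of selectivity. I'll take Foxa2-CreERT2, which the atrial lineage lacks, mate for two hours, call that E0, and dose at E6 plus 21 hours. About 10% ventricular coverage is ample, though I'll need spare embryos because some hearts will be blank. Before dissociating each heart, I'll confirm that its atria are dark.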